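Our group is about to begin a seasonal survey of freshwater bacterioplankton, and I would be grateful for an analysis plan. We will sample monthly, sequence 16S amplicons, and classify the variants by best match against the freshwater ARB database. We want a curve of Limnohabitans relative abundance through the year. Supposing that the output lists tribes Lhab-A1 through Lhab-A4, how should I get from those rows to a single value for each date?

Build the curve from Lhab-A1 and Lhab-A3, and admit an Lhab-A2 variant only when its own position in a tree supports Limnohabitans. Show the remainder of Lhab-A2, and all of Lhab-A4, as Comamonadaceae under their tribe names.

Adding all four rows falls short because Lhab-A2 crosses a genus boundary. One of its lineages, LimD, is Limnohabitans, but the other, GKS16, is related to Polaromonas. The best match cannot establish the genus even at 100% identity, and any seasonal peak of GKS16 would appear in your curve. Lhab-A4 is excluded because realignment leaves its membership unresolved. These findings concern one database version, so state yours in the methods.

For the Lhab-A2 variants, the following is a workable procedure.

First, export the tribe's reference sequences and supplement them with named representatives of Limnohabitans, Polaromonas, Rhodoferax and Curvibacter. Your variants can only show affinity to genera that are in the tree.

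Second, make a new alignment of references and variants together, using a program such as MAFFT in place of ARB's own aligner. Trying other tree algorithms or adding bootstraps would leave the old alignment untested.

Third, as your check, compute one bootstrapped tree. LimD is defined solely by environmental sequences, so locate it with clones FukuN55 and PIB-25. Locate GKS16 with clones GKS16 and JEG.e1. Record which lineage each variant joins, marking it undecided where support is weak. It isn't established how well short amplicons resolve this way.

Fourth, if your amplicon spans the probe sites, use them to corroborate the placement. Expect both the R-BT065 and Rho-BAL47 targets in LimD and neither in GKS16. Never reject a variant from the genus solely for lacking R-BT065, as the LimA lineage lacks it too.

Finally, for each date, sum the Lhab-A1, Lhab-A3 and well-supported LimD reads, divide by total bacterial reads, and plot that fraction.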